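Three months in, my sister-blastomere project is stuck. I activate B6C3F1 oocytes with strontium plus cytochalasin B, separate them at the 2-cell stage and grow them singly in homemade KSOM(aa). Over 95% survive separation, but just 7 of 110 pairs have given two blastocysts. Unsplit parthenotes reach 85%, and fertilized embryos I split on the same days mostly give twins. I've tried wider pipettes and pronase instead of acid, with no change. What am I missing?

My best bet is the medium. KSOM(aa) can support whole parthenotes and fertilized halves yet largely fail embryos that are both parthenogenetic and halved. Neither control tests that combination, and surviving separation says little about later development. I'd stop adjusting the separation.

Try a commercial single-step human IVF medium first. Start with SAGE 1-Step, though G-TL, Global, CSC or GM501 should also do. Split within five hours of first cleavage and grow each half in 75 µL in a round-bottomed 96-well plate, without oil or medium changes, for 72 hours at 37°C under 6% CO₂ in air.

The cause is unknown and the effect may vary between labs, so divide shared activations between that medium, your KSOM(aa) and fresh commercial KSOM(aa). Aim for 25 pairs each, with whole parthenotes and fertilized halves alongside. Rescue by commercial KSOM points to your ingredients or preparation, while rescue only by the IVF medium points to the formulation.

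Next most likely is sensitivity to being alone and zona-free, especially if your 85% comes from intact embryos grown in groups. Include unsplit, zona-free parthenotes cultured singly. If they also fail, use microwells under a shared drop or 2 to 5 µL drops under oil, ideally in 5% oxygen.

Third is an activation weakness that only shows after halving. Haploids develop poorly, although 85% blastocysts argues against having many. Use oocytes about 14 to 16 hours after hCG, with 10 mM strontium in calcium-free medium and 5 µg/mL cytochalasin B, keeping the cytochalasin on for five to six hours. Wash thoroughly and keep only those with two pronuclei and no second polar body.

Score every half daily and allow an extra 24 hours, since parthenotes can lag. Also tally your existing pairs as giving two, one or no blastocysts. If sisters behave independently, 7 of 110 implies about 25% success per half, with roughly 41 pairs giving just one. Far fewer would suggest that whole eggs or runs are bad, while far more would suggest unequal sisters.

If nothing rescues them, label one blastomere with DiI in intact parthenotes, or compare sisters before they arrest. I wouldn't attribute the failure to missing sperm until it holds in several media.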